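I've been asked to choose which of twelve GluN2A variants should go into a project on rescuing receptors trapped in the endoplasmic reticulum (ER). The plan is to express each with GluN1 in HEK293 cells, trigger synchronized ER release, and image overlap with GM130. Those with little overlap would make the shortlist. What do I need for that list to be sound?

I need to stain unpermeabilized cells for surface receptor 60 minutes after release. Normal GluN1/GluN2A arrives by about then without visibly building up in the Golgi, so low overlap could have us rescuing variants that were never trapped. Since labs' findings vary, I'll first follow wild type's surface and Golgi signals through the hour, with GluN1/GluN3A to show that I can detect Golgi buildup. Then I'll divide each cell's surface stain by its total receptor fluorescence and shortlist the variants that fall well below wild type.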